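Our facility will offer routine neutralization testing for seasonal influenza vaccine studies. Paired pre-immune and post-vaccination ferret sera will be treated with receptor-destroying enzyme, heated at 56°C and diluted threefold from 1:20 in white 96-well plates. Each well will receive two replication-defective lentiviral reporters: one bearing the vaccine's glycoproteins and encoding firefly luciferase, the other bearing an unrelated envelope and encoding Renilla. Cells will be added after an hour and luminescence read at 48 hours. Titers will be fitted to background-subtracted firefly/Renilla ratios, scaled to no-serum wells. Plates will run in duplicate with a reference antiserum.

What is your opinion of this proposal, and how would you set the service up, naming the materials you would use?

Dividing by Renilla corrects for cell number and general effects on transduction only if serum leaves the second envelope's entry alone. The no-serum wells contain neither ferret serum nor receptor-destroying enzyme, so any selective effect on that reporter would change with dilution and become part of the fitted curve.

That makes me hesitate over the usual choice, VSV-G. Heating deals with its complement sensitivity, but it enters through the LDL receptor family, and lipoproteins or other heat-stable serum components could alter its entry. Suppressed Renilla would inflate the ratio and understate neutralization. I cannot be sure ferret sera would do this, but paired bleeds need not match, and one reference antiserum would not expose individual differences. An avian influenza envelope would be riskier, because stalk or neuraminidase antibodies could cross-react. Amphotropic murine leukemia virus envelope uses PiT2 and avoids both routes, although it could have inhibitors of its own.

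Sialylated serum inhibitors worry me less because the enzyme treatment addresses them, and adequate heating should stop residual sialidase from stripping the cells. Producing the two reporters separately prevents envelopes and genomes from mixing.

I think the service is workable, and am moderately confident pending validation. I would produce the reporters in HEK293T cells with psPAX2, using vaccine-matched HA and NA with TMPRSS2 for HA activation, and use Denka Seiken RDE II, HEK293T target cells and Promega Dual-Glo, keeping your dilutions and timings. My first precaution is to use amphotropic 4070A envelope for the Renilla reporter. My second is to require that raw Renilla stays flat across serum dilutions and close to no-serum values, initially with a panel of treated pre-immune and immune sera and then on every plate, withholding ratio-based titers for any serum that fails.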